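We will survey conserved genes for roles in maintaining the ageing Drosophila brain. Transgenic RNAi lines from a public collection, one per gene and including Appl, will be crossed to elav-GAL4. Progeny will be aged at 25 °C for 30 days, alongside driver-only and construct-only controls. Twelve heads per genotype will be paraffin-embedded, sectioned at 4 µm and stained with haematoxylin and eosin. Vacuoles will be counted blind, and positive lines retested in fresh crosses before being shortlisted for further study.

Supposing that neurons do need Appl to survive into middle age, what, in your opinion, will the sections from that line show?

Fixation, alcohols, clearing solvent and hot wax can shrink tissue and extract lipid, while sectioning can tear it, all leaving spaces that resemble vacuoles. To create or conceal a phenotype, these would have to differ by genotype or swamp the real lesions. Controls undergo the same processing, normal 30-day brains usually have few vacuoles, and rounded holes are generally distinguishable from cracks. Haematoxylin and eosin merely outline them.

The genetic reagents also have side effects, since GAL4 can stress neurons and an insertion can disturb nearby genes. The two controls cover most of this. Off-target silencing would recur in fresh crosses, but that is a matter for follow-up of the shortlist.

Incomplete knockdown is the likeliest route to a miss. However, elav-GAL4 drives expression in the neurons that make Appl, from development into adulthood, and 30 days allows damage from partial loss to accumulate. Even Appl null flies are viable, so early death should not remove the affected animals.

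If neurons need Appl as supposed, the sections should show more vacuoles than either control, probably as scattered holes in the neuropil and cell body cortex of an otherwise normally formed brain. The increase may be modest, but it should repeat and put Appl on the shortlist.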